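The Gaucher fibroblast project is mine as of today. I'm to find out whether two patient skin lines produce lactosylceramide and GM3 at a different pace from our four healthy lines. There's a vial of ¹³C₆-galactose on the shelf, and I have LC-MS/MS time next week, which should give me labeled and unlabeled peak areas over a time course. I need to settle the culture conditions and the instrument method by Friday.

The M+12 transitions go into the method before anything else, because I can't recover a channel I never acquired. My instinct says one galactose means +6, but skin fibroblasts mostly turn out labeled lactosylceramide and GM3 with two heavy hexoses, high glucose notwithstanding. An epimerase feeding UDP-glucose is probably responsible. Following my instinct would capture less than a third of what gets labeled. I'll therefore enter +6.02 and +12.04 for every singly charged precursor and total the pair.

Do I need special medium? No, I don't. Dropping glucose to make the vial go further could take much of the labeling with it. Our everyday 25 mM glucose DMEM will do, with tracer at 2.5 mM.

That fixes the schedule. On Monday I'll seed 12-well plates at 100,000 cells a well, and on Tuesday I'll start labeling in fresh medium. I'll harvest all six lines at 9, 24 and 33 hours, extract aliquots holding 40 µg of protein, and compare the patients' M+6 plus M+12 totals with all four controls at each time.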